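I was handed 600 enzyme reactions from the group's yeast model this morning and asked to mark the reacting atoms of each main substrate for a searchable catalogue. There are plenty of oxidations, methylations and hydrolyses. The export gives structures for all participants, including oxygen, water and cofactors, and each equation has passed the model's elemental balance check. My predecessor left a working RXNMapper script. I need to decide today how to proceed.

The usual approach is to map the atoms and read off changed bonds, and its weak point is that a wrong mapping invents chemistry. I know this matters for bare substrate–metabolite pairs. When a new oxygen appears from nowhere, RXNMapper may borrow one from elsewhere in the substrate and mark an innocent site. For those pairs I would start from maximum common substructure alignment, although LocalMapper does about as well.

Do my records leave any atoms without a source? They all pass elemental balance. The hydroxyl oxygens have molecular oxygen or water to come from, and the methyl groups have their donors. The suspected cause is absent, and a ranking of mappers on incomplete pairs tells me nothing about these equations.

So I will keep the script. I will standardise the structures, map each full equation, extract the changed bonds and retain the affected atoms of the main substrate, along with their symmetry equivalents. Then I will read through a random sample for ordinary mapping errors before loading the catalogue.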